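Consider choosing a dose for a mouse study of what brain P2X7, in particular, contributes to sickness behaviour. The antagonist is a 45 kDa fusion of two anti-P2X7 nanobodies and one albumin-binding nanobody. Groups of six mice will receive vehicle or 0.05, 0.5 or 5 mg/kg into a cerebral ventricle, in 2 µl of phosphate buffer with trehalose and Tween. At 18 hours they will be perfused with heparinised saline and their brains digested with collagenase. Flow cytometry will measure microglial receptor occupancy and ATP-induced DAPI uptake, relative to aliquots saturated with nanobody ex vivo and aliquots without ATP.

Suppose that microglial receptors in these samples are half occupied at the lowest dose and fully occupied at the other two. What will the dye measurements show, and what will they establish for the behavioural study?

Let's follow the nanobody from the needle. For a 25 g mouse, we inject about 28, 280 or 2,800 pmol. Some reaches microglia, but cerebrospinal fluid turns over within a few hours, carrying much of the rest to lymph and blood. There the albumin-binding domain prevents rapid renal loss, so it is still circulating at 18 hours.

Is that enough to matter? If only a tenth of the middle dose escapes into a few millilitres of plasma and extracellular fluid, we get roughly 10 nM, and the top dose gives roughly 100 nM. For a high-affinity bivalent binder, we should expect substantial or complete occupancy on peripheral macrophages and T cells. Those macrophages release IL-1β through P2X7, which can itself drive sickness behaviour. Even the lowest dose may not be confined to the brain.

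Now we follow what stays behind. Perfusion clears the vessels but leaves unbound nanobody in the ventricles and interstitial fluid. During digestion, that can bind microglia it never reached in life. Just 1% of the middle dose in 2 mL gives about 1 nM, so our occupancy could be overstated. We can check by adding labelled, untreated cells to the digest.

Finally, we add ATP. Bound nanobody should largely survive washing and block the pore, whenever it was acquired. We therefore expect strong DAPI uptake with vehicle, partial inhibition at 0.05 mg/kg, though not necessarily half, and uptake near the no-ATP baseline at both higher doses.

That establishes blockade in the recovered microglia, but it does not identify a brain-selective dose: 0.5 mg/kg probably blocks peripheral P2X7 too. Before attributing behaviour to the brain, we need blood, spleen or peritoneal cell occupancy at each dose, and a systemically dosed comparison group that matches peripheral blockade while leaving microglia largely unoccupied.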